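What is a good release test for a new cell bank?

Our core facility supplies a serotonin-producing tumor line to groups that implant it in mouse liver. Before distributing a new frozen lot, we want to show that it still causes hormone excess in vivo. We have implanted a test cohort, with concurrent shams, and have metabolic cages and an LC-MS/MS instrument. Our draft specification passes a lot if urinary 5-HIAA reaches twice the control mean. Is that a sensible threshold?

Best answer: That rule could fail a good lot. Although 5-HIAA is the standard in patients, mice can carry tumors active enough to remodel their right heart valves with little change in it. Urinary serotonin can meanwhile climb severalfold. Mice can also dispose of serotonin as a glucuronide, which might explain the gap, though that has not been established.

Try building the specification on serotonin itself. Take a separate 24-hour collection from every mouse and freeze it without delay. Thaw it, centrifuge for ten minutes at 2,000 × g and 4°C, and bring it to pH 2–3. Measure the unconjugated compound against a deuterated serotonin internal standard, making sure you can quantify the trace amounts in shams. Determine creatinine in the same sample and report ln[serotonin (nmol/L) ÷ creatinine (mmol/L)].

Not every lab finds the same pattern, and it may depend on the line. Check by running both analytes with a lot you already trust. Then derive the pass mark from your own controls and validate it in a second cohort.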